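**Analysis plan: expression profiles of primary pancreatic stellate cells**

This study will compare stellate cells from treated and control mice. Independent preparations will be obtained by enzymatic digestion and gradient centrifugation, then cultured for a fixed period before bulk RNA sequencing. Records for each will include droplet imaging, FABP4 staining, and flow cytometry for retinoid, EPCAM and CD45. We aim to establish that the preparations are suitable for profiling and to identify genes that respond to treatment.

**Rationale.** Suitability will be decided by direct measurement of mesothelium. Preparations can satisfy all the recorded criteria while approximately a third of their cells are mesothelial, and unequal admixture between groups could resemble gene regulation. Because the evidence on its extent is sparse, we will assume no particular fraction.

1. **Timing.** Aliquots will be taken on the day of RNA harvest, since the balance of cell types can shift during culture.

2. **Cell counts.** Each aliquot will be stained jointly for SCA1 and GPM6A. The fibroblast fraction will be SCA1-positive cells divided by all nucleated cells, and the mesothelial fraction will be GPM6A-positive cells divided by the same total.

3. **Transcripts.** We will quantify Msln and Upk1b for mesothelium, and Dpt and Ly6a for fibroblasts, by qPCR. Fabp4, Pdpn and Pdgfra occur in both and will not count as evidence of purity.

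4. **Purification.** If appreciable mesothelium is found, preparations in both groups will be sorted identically. We will retain cells that are positive for retinoid and SCA1 and negative for F4/80. CD31 and CD45 exclusion will remove endothelial cells and leukocytes that carry SCA1. LY6C and DPP4 will not be used, as each would capture only a subset of fibroblasts.

5. **Acceptance.** Steps 2 and 3 will be repeated on sorted material. We will require markedly lower Msln and Upk1b than in unsorted cells, maintained Dpt, a fibroblast fraction of at least 90%, and a mesothelial fraction under 5%. These are working thresholds that have not been validated.

6. **Handling effects.** Acta2 will be compared between matched sorted and unsorted cultures to detect activation caused by sorting.

7. **Differential expression.** Each independent preparation will count as one replicate. Before comparing groups, we will examine Msln and Upk1b in every library. Libraries with substantial expression will be flagged as mixtures, and findings that depend on them will be reported as possibly reflecting composition until confirmed in purified cells.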